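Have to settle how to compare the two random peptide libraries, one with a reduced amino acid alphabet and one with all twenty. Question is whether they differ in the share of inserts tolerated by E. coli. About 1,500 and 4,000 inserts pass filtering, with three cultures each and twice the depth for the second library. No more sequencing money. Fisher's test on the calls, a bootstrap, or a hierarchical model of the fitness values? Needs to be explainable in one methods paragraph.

I would use a bootstrap on the difference in the share tolerated, after matching sequencing depth. The main danger is unequal power: if tolerated means not significantly depleted, the shallower library will look more tolerant simply because it is noisier.

Compare reads per insert first. Twice the total reads over 4,000 inserts is only about three quarters of the coverage of the smaller library, so the imbalance may run opposite to what you expect. Downsample to matching median coverage, then apply the same filter to starting counts only, so that toxic inserts that disappear are kept. Define tolerated by a fixed threshold on mean fitness, such as a cost below 5% per generation, relative to a shared neutral control. Without such a control, you can only compare fitness relative to each pool, and should say so.

All three methods assume independent inserts, but mutation or library construction can create near-identical families that skew the share and make intervals too narrow. Cluster each library by edit distance with single linkage, at a cutoff where membership is stable, and keep each family's most precisely measured member. Skip this if peptides are short enough to match by chance, which happens more readily with a reduced alphabet.

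Resample these inserts and whole cultures within each library, recalculating the calls each time. Three cultures give only a rough estimate of culture variation, so show the share for each culture too. Repeat with a stricter and a looser threshold and at full depth, and compare within length bins if the libraries differ in length.

Fisher's test is fine as a supporting check, but ignores variation between cultures. A hierarchical model is better if many inserts lie within measurement error of the threshold, or noise still differs after matching. I would switch to it only if those checks change the conclusion.

The methods could read: "Libraries were downsampled to equal median reads per insert and filtered identically on starting counts. Single-linkage clustering at edit distance [cutoff] grouped [counts] inserts into [counts] families, each represented by its most precisely measured member. Inserts were classed as tolerated when their mean fitness across three cultures, relative to the neutral control, exceeded [threshold]. We estimated the difference in the proportion tolerated, with a 95% percentile interval from 10,000 bootstrap resamples of families and cultures within each library. Sensitivity was assessed using alternative thresholds and the full data."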